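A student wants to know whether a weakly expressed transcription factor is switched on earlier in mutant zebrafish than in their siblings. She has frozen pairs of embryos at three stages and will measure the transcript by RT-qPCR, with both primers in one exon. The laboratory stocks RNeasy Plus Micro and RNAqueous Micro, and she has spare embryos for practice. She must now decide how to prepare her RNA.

Use RNeasy Plus Micro with its gDNA Eliminator column, and check the RNA for leftover genomic DNA.

**1. Why not choose the kit that includes DNase?**

At this input, the column alone removes nearly all DNA. The RNAqueous digest tends to leave more, and some can survive a second digest. Her primers would count that DNA as transcript, which could mimic early expression. This ranking rests on limited evidence, so she should confirm it on spare embryos.

**2. How should she check?**

She should run qPCR on 2 ng of RNA without reverse transcription, alongside no-template controls. One assay should target a reference gene with primers that amplify genomic DNA, and another should target a multicopy repeat. With many copies per genome, the repeat reveals residue that the gene assay misses.

**3. What should she do with the result?**

A weak repeat signal alone means trace DNA, so further digestion is optional. If the gene also amplifies, she should add a heat-labile double-strand-specific DNase, such as Heat&Run, and then repeat both assays.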